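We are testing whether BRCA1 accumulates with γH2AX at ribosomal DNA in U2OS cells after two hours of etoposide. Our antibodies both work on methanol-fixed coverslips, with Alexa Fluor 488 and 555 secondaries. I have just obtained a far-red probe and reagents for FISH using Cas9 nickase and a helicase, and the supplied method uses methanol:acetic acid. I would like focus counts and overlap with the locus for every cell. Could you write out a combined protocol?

Finish both antibody incubations before any acetic acid touches the cells. Used as the first fixative, methanol:acetic acid extracts histones and also compromises BRCA1 staining. You could lose most γH2AX foci after heavy damage and virtually all after mild damage. Once the staining is complete, however, it survives the same treatment.

1. Fix in prechilled 100% methanol for 5 minutes at −20°C, and wash in PBS.
2. Block in 1% BSA, and incubate with both primaries overnight at 4°C.
3. Wash, add your secondaries for one hour at room temperature, and wash again.
4. Refix in fresh, cold 1:1 methanol:acetic acid for 20 minutes at −20°C. Leave out protective formaldehyde, which is unnecessary and probably limits Cas9 access.
5. Wash three times in PBS.
6. Perform nickase binding, helicase unwinding and probe hybridization at 37°C, then counterstain and mount.
7. Image about 50 cells per condition per replicate, revising that number once you know the variance.

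Focus numbers should stay close to your methanol values, but signal-to-background may fall to as little as a third, and measured colocalization may also decrease. Choose segmentation thresholds on coverslips that have been through everything, and compare treated with untreated cells only within this protocol.

The supporting evidence is limited, especially for BRCA1 counts, and other groups have had mixed outcomes. Validate each antibody at 0, 1, 10 and 100 μM etoposide using methanol alone, acid before staining and acid after staining. The last should reproduce the methanol-only dose response, with the lowest drug dose exposing losses best. On a spare coverslip, stain H2B, which should follow the DNA stain. A diffuse peripheral signal suggests extraction. Finally, recount after the entire FISH procedure, since surviving the acid does not guarantee surviving the later steps.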